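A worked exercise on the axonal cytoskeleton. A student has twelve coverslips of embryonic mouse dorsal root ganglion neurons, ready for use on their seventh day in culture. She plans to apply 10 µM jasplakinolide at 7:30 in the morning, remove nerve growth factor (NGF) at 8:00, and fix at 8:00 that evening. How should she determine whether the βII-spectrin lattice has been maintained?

She must measure both where spectrin is and how regular it is. Twelve hours of deprivation alone makes the lattice less periodic without reducing its coverage. Jasplakinolide keeps it periodic, but some stretches lose spectrin staining, which a score from stained regions misses. She should divide the coverslips among drug and vehicle, with and without NGF, and select distal axons by βIII-tubulin alone. Widefield images give the spectrin-positive fraction of continuous, focused tubulin centerline. STORM gives periodicity, with her handling of empty segments stated. She should report the two separately for every condition.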